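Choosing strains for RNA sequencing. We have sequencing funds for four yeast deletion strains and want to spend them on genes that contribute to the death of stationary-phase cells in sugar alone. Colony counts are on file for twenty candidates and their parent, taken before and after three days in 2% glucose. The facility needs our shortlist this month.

A shortlist drawn from these counts could omit strong candidates, because 2% glucose (110 mM) can conceal roughly thousandfold protection.

1. Titrate the parent from 0 to 110 mM, since strains may differ.
2. Take the lowest dose giving maximal killing, probably near 10 mM. Check that colonies remain countable, because the detection limit can mimic a plateau.
3. Retest every candidate there and at 110 mM, since equally lethal doses can differ in rescue.
4. Shortlist by log10(mutant survival / parent survival) at each dose, keeping strains protected only in low glucose eligible.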